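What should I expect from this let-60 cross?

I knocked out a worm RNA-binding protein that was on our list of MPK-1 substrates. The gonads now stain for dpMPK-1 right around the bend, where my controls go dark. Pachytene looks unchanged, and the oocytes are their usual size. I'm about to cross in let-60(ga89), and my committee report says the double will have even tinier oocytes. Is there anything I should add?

Best answer: Your report may have the direction backwards. Ras-driven small oocytes are linked to premature activation in early pachytene, which you don't see. Deleting rskn-1 also lights up the bend, yet suppresses activated Ras and worsens weak mpk-1. Since your protein may be a substrate, take suppression seriously.

Build doubles with both ga89 and weak mpk-1, and measure oocytes beside the singles at 20 and 25 °C. Larger oocytes in both doubles mean your gene promotes this output. Don't use lip-1 as a benchmark untested, because labs disagree about its direction.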